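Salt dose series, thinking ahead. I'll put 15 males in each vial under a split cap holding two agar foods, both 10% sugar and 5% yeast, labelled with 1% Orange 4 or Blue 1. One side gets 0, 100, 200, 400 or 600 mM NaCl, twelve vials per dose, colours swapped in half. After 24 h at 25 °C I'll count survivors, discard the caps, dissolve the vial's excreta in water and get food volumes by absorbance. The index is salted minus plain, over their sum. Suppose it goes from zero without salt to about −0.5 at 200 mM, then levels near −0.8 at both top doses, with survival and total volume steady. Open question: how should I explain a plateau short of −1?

An index of −0.8 means a tenth of the recovered food was salted, so let's see what could supply that tenth. Fifteen males might excrete roughly 5 µl of food's worth of dye, making the salted share 0.5 µl, or about 30 nl per fly. In an assumed 3 ml extract, we'd read roughly 0.1 absorbance for orange or 0.25 for blue. Excreta background and spectral overlap might contribute 0.01 to 0.03, which explains only a minority.

What about the discarded caps? Losing even half of both dyes leaves our ratio unchanged. To turn a true −0.95 into −0.8, we'd need to recover the salted dye about four times more efficiently. Gut passage takes tens of minutes to hours, while flies move within seconds to minutes, so deposition should be largely independent of which meal is being excreted.

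Diffusion could matter if the foods touch, since dye travels roughly 1 cm through agar in a day and salt nearer 1.5 cm. An intact divider removes that route, provided we don't overfill the cap.

We should therefore read the plateau as strong avoidance that has saturated, leaving a small, mostly real intake. Flies keep encountering and sampling the salted food, and a few dozen nanolitre-scale sips each would supply our 30 nl. Once rejection is about as fast as it can be, more salt changes little. Steady survival and total volume fit compensation on the plain side. Extracts from vials fed each dye alone will show how close to −1 our measurement can get.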